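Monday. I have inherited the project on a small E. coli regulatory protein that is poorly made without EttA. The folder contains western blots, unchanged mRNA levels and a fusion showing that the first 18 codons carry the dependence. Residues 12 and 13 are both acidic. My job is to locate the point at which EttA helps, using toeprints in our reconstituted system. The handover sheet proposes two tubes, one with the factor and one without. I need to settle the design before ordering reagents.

Above all, I need to add EttA-EQ2 as a third condition. A toeprint requires a ribosome still on the message, and this acidic pair may make ribosomes fall off. The two proposed tubes could then look alike at a real rescue site. EQ2 has glutamines in place of both catalytic Walker B glutamates, so it enters an empty E site and cannot hydrolyse ATP to get out. That may preserve the complex.

First I will purify both proteins, keeping EQ2 repressed until induction because it arrests growth. I will also build a second template with the acidic residues converted to asparagine or glutamine.

Each template then gets buffer, active EttA or EQ2, making six reactions, with protein initially at 5 µM. EQ2 will catch some ribosomes on the start codon, but enough may get past to reach the pair. If initiation is all I see, I will try less.

For both templates I need a thiostrepton or retapamulin lane to mark initiation, a ribosome-free control and a sequencing ladder. I will assign P sites 15–16 nucleotides upstream of the stops.

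Since EQ2 is an inhibitor in its own right, I will trust an internal band only if the identically treated neutral template lacks it. If it shows in buffer and active EttA clears it, I have a rescued stable stall. If it shows with EQ2 but not buffer, I have probably caught an unstable complex, and a fainter band with active EttA would still fit rescue.

Finally, I will mutate residues 12 and 13 individually in the fusion, because the P site could land on the causal codon or its neighbour. That check also matters because support for this approach is qualitative and limited to EttA on a few templates. I will not claim drop-off without a separate assay, such as one for released peptidyl-tRNA.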